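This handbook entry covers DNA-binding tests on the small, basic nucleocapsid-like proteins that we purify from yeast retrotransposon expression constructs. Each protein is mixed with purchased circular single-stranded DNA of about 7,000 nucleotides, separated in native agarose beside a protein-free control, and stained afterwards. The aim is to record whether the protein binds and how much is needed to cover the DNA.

1. Record absolute concentrations as well as ratios, because a mixture that compacts when dilute can aggregate when concentrated. Nucleotide concentration in µM is about three times DNA concentration in ng/µL.
2. Incubate 1 ng/µL circles in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Low salt, missing magnesium, long incubations and linear DNA encourage aggregation.
3. Titrate through one protein per 8–10 nucleotides. This is where mature HIV-1 NCp7 compacts best. Evidence outside that family is thin, so find each protein's own threshold.
4. Run a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours to resolve the states. Mark any linear contaminant in the control.
5. Look ahead of free DNA as well as behind it. A compacted circle can outrun the loose coil despite carrying protein, so scoring only retardation can miss binding altogether. Slower bands suggest coating, while smears and well signal suggest aggregation.
6. Dilute both partners together, which should favour a fast band over smear. Confirm individual compact particles by atomic force microscopy.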